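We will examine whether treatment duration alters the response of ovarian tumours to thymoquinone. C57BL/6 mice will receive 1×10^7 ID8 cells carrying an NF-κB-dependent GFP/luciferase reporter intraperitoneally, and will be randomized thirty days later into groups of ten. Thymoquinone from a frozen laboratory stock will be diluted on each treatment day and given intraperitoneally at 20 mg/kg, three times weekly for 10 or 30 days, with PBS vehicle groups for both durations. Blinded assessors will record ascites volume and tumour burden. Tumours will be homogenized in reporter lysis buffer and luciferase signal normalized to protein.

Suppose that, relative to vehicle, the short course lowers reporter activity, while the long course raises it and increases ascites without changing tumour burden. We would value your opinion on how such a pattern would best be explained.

Let's follow a tumour cell on the peritoneal lining. Three times a week it meets a pulse of reactive quinone, which consumes thiols, can inhibit NF-κB and then clears. Neighbouring macrophages and mesothelial cells take the same hit, about four times in the short course and thirteen in the long one. Between doses, our cell lives in whatever signals those stressed neighbours release.

Could the later pulses simply be weaker? Thymoquinone is sensitive to light and aqueous conditions, but frozen stock diluted on the day limits that. More decisively, lost potency would bring us back towards vehicle. It wouldn't push both reporter activity and ascites above it. We would need breakdown products with substantial inflammatory activity of their own, which is much less likely.

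Could the readout mislead us? Luciferase turns over within hours, so we should harvest both courses at the same interval after dosing. A transient rebound, however, wouldn't by itself explain accumulated ascites. Infiltrating host cells add protein without reporter, which would tend to hide the rise, and each course has vehicle controls at the same disease stage.

We would therefore read this as a real, duration-dependent reversal. Most likely, early NF-κB inhibition is overtaken by an inflammatory peritoneal response to repeated dosing, with macrophage cytokines reactivating tumour NF-κB and factors such as VEGF increasing vascular leak. That gives more fluid without more tumour. Adaptation within the tumour cells remains possible, so we would test the mechanism by measuring macrophages and ascites cytokines, then asking whether macrophage depletion prevents the reversal.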